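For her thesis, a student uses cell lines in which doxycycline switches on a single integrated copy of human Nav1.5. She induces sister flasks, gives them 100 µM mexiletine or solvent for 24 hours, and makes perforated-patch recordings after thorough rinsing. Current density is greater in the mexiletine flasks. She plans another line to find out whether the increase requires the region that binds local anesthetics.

**Question 1. Which line should she build, and what is wrong with the best-known candidate?**

She should build Y1767A, which eliminates the long-term increase. The famous F1760A substitution weakens acute block yet leaves enhancement in place, inviting the false conclusion that the region is unnecessary. Modeling suggests that Y1767 turns toward a side opening in nonconducting channels, where mexiletine may bind without reaching F1760.

**Question 2. How should she make the comparison?**

She should divide every induction of each line between drug and solvent, treat for 24 hours, rinse, and record from a voltage giving full availability, near −140 mV. For each line, she divides treated peak density by solvent peak density, expecting more than one for wild type and approximately one for Y1767A. She then tests the genotype-by-treatment interaction, grouping cells by induction.

**Question 3. Would an unresponsive mutant prove binding?**

No. Direct binding evidence is lacking, and the substitution might disturb folding or gating. Checking its baseline surface expression and voltage dependence would help her assess those alternatives.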